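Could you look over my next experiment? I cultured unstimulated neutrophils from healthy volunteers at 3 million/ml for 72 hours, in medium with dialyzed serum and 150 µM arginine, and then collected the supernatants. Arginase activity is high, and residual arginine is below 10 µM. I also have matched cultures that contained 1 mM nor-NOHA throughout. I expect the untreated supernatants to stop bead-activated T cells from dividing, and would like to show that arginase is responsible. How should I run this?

Go ahead with a standard suppression and rescue assay, and keep your prediction. High arginase can mislead when medium is collected within about a day, because neutrophils release a small stimulant almost immediately and the enzyme has not yet removed enough arginine to counter it. Yours was conditioned for 72 hours at an ample density, and you have measured the depletion. You need no additional harvests to answer this question.

1. For each T cell donor, set up replicate wells of untreated supernatant, nor-NOHA supernatant, and untreated supernatant supplemented with 1,000 µM arginine.
2. Alongside them, run unconditioned medium, medium with 1 mM nor-NOHA, medium with the same arginine supplement, and arginine-free medium. Include wells without beads to establish background.
3. Keep cell numbers and bead ratios constant. Resuspend the T cells directly in the test media, since topping up with fresh medium would put arginine back.
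4. Activate for 48 hours, add labeled thymidine, and harvest 16 hours later. Use parallel unlabeled wells if you want final arginine values, remembering that growing T cells use some themselves.
5. Divide each mean count by that donor's count for activated cells in unconditioned medium. Summarize across donors, treating wells as technical replicates.
6. Compare the untreated supernatant with both rescue conditions, and check that neither additive explains the difference on its own.

Your untreated supernatants should give little or no proliferation, much like arginine-free medium. Recovery with both the inhibitor and added arginine would support arginase as the cause. The rescued wells may well exceed control, because the stimulant can act once arginine is available, and you can confirm any such increase by dye dilution. If those checks hold, report that these supernatants suppress T cell proliferation through arginase-mediated arginine depletion, and state the culture conditions you used.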